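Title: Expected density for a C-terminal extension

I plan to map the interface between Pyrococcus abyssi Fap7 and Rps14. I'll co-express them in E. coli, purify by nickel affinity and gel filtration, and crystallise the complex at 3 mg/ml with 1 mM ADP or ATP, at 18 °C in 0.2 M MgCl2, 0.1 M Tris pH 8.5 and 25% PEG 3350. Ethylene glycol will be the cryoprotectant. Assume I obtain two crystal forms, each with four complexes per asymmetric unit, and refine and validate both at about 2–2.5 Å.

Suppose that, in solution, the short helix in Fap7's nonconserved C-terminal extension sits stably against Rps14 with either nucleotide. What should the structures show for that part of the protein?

A helix that sits stably against Rps14 in solution should appear in the same place in the crystals. At 2–2.5 Å, you would expect continuous helical backbone density, recognisable side chains at the interface and B-factors similar to those of the surrounding structure.

Crystal packing could complicate this, since neighbouring molecules can push a terminal element into a contact or pull it away. Here, though, the contact already exists in solution, so the lattice has no need to create it. Losing it would require packing to overcome a stable interaction, and crystallisation usually captures a well-populated conformation. You also have eight copies across two lattices, with differing neighbours, making the same distortion throughout very unlikely. An occasional copy might have weaker density, and residues beyond the helix may be disordered.

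The straightforward expectation holds. Both structures should show the short helix ordered and packed against Rps14, making essentially the same contacts in all or nearly all copies, whether ADP or ATP is bound.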